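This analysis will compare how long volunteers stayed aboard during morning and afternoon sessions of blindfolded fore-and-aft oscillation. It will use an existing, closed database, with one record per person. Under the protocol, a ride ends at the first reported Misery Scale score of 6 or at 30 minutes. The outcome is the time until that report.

A reported 6 fixes when the ride ended, whatever followed. It gives no assurance against vomiting: over repeated rides of this kind, about a quarter of adults retch or vomit at some point within half a minute of saying it. That matters when exposing new volunteers, but these rides are finished, and later vomiting cannot alter their duration.

We will therefore use the first 6 as the event, censor rides completed without it at 30 minutes, plot Kaplan–Meier curves, and compare the groups with a log-rank test.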